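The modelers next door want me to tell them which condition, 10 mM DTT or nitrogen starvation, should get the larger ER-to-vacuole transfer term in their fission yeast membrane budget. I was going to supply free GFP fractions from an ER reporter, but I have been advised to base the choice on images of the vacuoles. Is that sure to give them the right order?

No, but it is the first thing to try, because imaging is informative whether DTT impairs digestion or slows fusion. Cleavage alone is unsafe: in this yeast, DTT can release less GFP while yielding more autophagosomes with membrane cargo, on the evidence of a lone comparison lacking matched strains and timing. I will image and blot the same wild-type cultures at 12 and 24 hours, marking vacuoles with Cpy1-mCherry. Reduced cleavage without reduced vacuolar signal suggests impaired proteolysis, whereas both falling means lower delivery. I will assign the larger term to the condition with more vacuolar GFP.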